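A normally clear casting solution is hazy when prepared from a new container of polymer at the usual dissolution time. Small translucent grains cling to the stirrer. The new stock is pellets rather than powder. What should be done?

The polymer most likely just needs longer to dissolve. Pellets have far less surface area than powder, and they swell into sticky, translucent grains that solvent penetrates slowly. Keep the vessel sealed and continue stirring overnight, allowing 24 to 48 hours if necessary. Warm it if the system permits, with about 60 °C being typical for polysulfone or PES in NMP or DMAc. Scrape the grains back into the liquid, and use an overhead stirrer or bottle roller if a magnetic bar struggles. Do not cast yet or filter out the grains, since removing them lowers the polymer concentration.

If the grains shrink and the haze fades, nothing else is wrong. Once the solution looks clear, check a thin smear on glass against a light for remaining gel specks, then degas and cast as usual. For future batches, add the pellets gradually to solvent that is already stirring, so they do not fuse into a lump, and write the longer time into the procedure.

If the grains disappear but the haze remains, moisture is the next suspect. Dry some pellets according to the supplier's instructions and make a small vial of solution with fresh, dry solvent. A clear result means the stock or the solvent was wet. Running a second vial with any remaining old powder makes a useful control.

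If the grains stop shrinking despite extra time and heat, compare the label and certificate of analysis with those of the old stock. Pellets are sometimes a different grade, with a higher molecular weight or processing additives, and persistent insoluble material is a reason to ask the supplier for a replacement or return to the powder. Even if everything dissolves, compare viscosity with a previous batch at the same temperature and test one sheet before making a full series, because a change in molecular weight can alter the membrane at the same concentration.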